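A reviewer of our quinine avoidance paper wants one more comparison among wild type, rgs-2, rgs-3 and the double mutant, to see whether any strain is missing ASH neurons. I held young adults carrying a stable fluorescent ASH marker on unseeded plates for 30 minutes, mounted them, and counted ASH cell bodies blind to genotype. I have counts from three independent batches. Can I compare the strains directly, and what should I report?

These counts arise from development, since both ASH neurons are born in the embryo and persist into adulthood. Time off food matters when you score avoidance, because RGS mutants switch from looking defective to hypersensitive, with the double switching later. You measured cell number, which that shift in signaling does not alter, so one time point is sufficient. Report the fraction of animals with both neurons for each genotype, with sample sizes and binomial confidence intervals. Check that the batches agree, then compare each mutant with wild type using Fisher's exact test.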